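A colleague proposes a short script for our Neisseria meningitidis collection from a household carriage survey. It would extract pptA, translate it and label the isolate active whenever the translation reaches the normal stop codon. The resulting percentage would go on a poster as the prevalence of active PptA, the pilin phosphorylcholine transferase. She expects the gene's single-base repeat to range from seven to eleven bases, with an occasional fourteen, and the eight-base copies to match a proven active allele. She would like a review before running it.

The script would correctly identify intact frames, but the poster would overstate activity. In this species, eight-base PptA modifies pilin, while the eleven-base version yields no detectable phosphorylcholine. Both would pass her translation test. Eleven-base isolates are a small minority, so expect a modest error in the percentage and a wrong label for each of them.

The main revision is to assign function by allele. Eight should return ON, and seven, nine, ten and eleven should return OFF. Fourteen should return "unresolved", because the result for eleven cannot tell us how a still longer repeat behaves.

To resolve it, she should probe a few independent fourteen-base isolates for phosphorylcholine on blots of denatured protein, avoiding the interference that pilin sugars can cause in colonies. She should verify pilin and repeat length in those cultures and require active and frameshifted controls to read correctly. Uniform positives make fourteen ON, uniform negatives with pilin make those isolates OFF, and disagreement leaves it unresolved pending inspection of other pathway genes.

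I recommend running the script once those labels are changed.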